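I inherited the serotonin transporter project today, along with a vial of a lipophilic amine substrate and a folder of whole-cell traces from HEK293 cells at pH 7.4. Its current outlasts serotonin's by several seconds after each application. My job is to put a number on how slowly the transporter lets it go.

Those tails could just be amine diffusing back out of the cell and rebinding. I'll record at pH 5.5 from day one to reduce loading. Even then I can't trust a buffer rinse, so I'll jump from five to ten times Km directly into 100 µM cocaine, still at pH 5.5, within 100 ms. Serotonin gets identical treatment and the same exponential fit. If the difference disappears, I have no slow release to report. Since other labs' findings are mixed, I'll check by running both washouts in each cell.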